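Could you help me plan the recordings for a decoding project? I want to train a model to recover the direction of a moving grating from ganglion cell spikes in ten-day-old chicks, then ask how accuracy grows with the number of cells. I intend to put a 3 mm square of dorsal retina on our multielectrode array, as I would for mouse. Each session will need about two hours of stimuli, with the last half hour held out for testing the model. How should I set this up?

Cut a rounded, fold-free piece instead of the square, carry it on a spoon, and trim off any forceps damage. Bench experience with chick retina is that corners tend to start spreading depression, a wave that moves a few millimetres per minute and can suppress light responses across your piece within a minute or two. A wave during the held-out trials would make an informative population look poor at signalling direction.

Minor mechanical injury triggers these waves, so handling matters throughout. Rounding alone has not been shown to improve recordings, but a good preparation made as follows should respond for several hours.

1. Work under infrared light in oxygenated Ringer, adding 0.4 mM MgSO4 to the base 2 mM. Open and halve the eye, and remove the vitreous.
2. Cut a central dorsal slab of about 4 × 4 mm, avoiding the pecten, optic disc and area centralis. This first cut can be square.
3. Flatten it ganglion-cell-side down on filter paper and blot briefly from below. Peel away the sclera, choroid and pigment epithelium, then resubmerge and free the retina.
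4. Cut a piece 2–3 mm across and round every corner. As precautions, leave out folds even at the cost of area, and record orientation with a sketch instead of a notch.
5. Guide it gently onto a spoon, move it to the chamber, and trim wherever the forceps damaged it.
6. Brush it onto the array ganglion-cell-side down. Wick off the fluid and add Ringer as soon as the tissue meets air.
7. Allow about 30 minutes for attachment, and perfuse with normal Ringer at 37 °C.

Watch for an advancing milky front, and place test flashes between grating blocks. Train and test the decoder on blocks with stable flash responses on both sides.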